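What else leaves during a cleanup step? I've been reading about baculovirus, a laboratory vehicle that carries loose protein into cells inside its envelope. Filtering the concentrated stock can spoil protein delivery while barely touching gene delivery, probably because the envelope shears and spills its contents.

Then there are cyanobacterial membranes, treated with EDTA to remove part of ATP synthase and speed photosynthetic electron flow. Their light-collecting antennae come off too, masking much of the gain in dim light. Each procedure costs its user something lightly held.

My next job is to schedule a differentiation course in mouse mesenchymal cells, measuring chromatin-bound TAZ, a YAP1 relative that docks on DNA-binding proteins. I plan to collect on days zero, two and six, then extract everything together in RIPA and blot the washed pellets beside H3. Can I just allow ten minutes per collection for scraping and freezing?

I'm asking a protein-to-protein contact to outlast detergent. TAZ is my loose cargo or antenna, and H3, like gene delivery, would reassure me regardless. I could underestimate binding throughout and flatten the time course. Unlike antennae, though, TAZ can't be added back, since the original amount is what I want.

This is only a suspicion. Even YAP1 washout varies inexplicably between labs, and ordinary fractionation checked by imaging would do for localization. But the cleavable crosslinker DSP can keep YAP1 on chromatin through 6 M guanidine, so I'll pilot that extraction with and without it, checking actin removal and comparing with immunofluorescence. If it preserves TAZ, each collection needs about an hour before lysis: rinse the intact cells, give fresh 1 mM DSP for 30 minutes, quench with Tris for 15, and rinse again.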